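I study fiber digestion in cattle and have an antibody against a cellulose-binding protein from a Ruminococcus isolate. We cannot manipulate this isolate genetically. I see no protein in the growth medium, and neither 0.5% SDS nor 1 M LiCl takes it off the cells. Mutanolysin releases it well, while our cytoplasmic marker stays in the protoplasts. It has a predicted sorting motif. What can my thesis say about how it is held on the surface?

You can say that it is firmly associated with the wall, possibly through sortase, with non-covalent retention still an option. Mutanolysin also frees proteins that are merely enmeshed or strongly bound, and these can survive both washes even where sortases are absent. Your cytoplasmic marker addresses lysis only.

Ordinarily you would look for a shift into the medium or washes in a sortase-free strain or motif mutant. Without genetics, go to the wall itself.

1. Break the cells and purify their walls.
2. Boil the walls in SDS, save the extract, and wash the insoluble material thoroughly.
3. Digest that material with mutanolysin. Blot the digest and extract at equal cell equivalents, checking that a known non-covalent wall protein was stripped away.
4. If your protein remains, have a mass spectrometry facility digest it with a protease and search for its anchor peptide joined to a peptidoglycan fragment.

Retention after boiling would strengthen your case considerably. Finding the linked peptide would let you state that you have demonstrated the bond, although failing to detect it would not disprove one.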